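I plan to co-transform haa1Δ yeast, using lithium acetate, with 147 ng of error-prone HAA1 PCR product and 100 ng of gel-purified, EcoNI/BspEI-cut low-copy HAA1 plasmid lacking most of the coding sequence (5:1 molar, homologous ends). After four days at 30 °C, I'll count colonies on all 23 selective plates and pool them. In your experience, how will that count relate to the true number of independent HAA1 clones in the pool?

If your plates looked healthy but the library proved much smaller than the count, the step to suspect would be plasmid closure, because selection only demands a replicating plasmid with its marker. A backbone that closed without an insert would give a normal-looking colony. To inflate your count even twofold, though, that would have to happen as often as gap repair. Saccharomyces strongly favours homologous recombination, EcoNI and BspEI leave incompatible ends, and you are supplying a fivefold excess of homologous insert. Empty vectors should be a small minority, roughly a few percent or less.

Working back one more step, incompletely digested plasmid could contribute wild-type HAA1 colonies. Removing most of the coding sequence gives a useful size difference on the gel, so purification should exclude most singly cut and uncut molecules. Some supercoiled plasmid can migrate near the backbone, but with a good digest this should also be minor.

The other question is whether separate colonies represent separate events. Cells divide little during a standard lithium acetate transformation, so siblings should be rare unless you add a long outgrowth. Your 147 ng of PCR product contains on the order of tens of billions of molecules, far more than the number of transformants. Growth on the plates changes each clone's abundance in the pool without changing how many there are.

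From the way gap repair works, I would expect your total across the 23 plates to be a good estimate of the number of independent HAA1 clones, probably high by a few percent to roughly ten percent. You can put a figure on that by transforming 100 ng of cut vector alone and subtracting its yield, or by checking about twenty colonies for inserts by PCR. Report the result as independent transformants, since some will carry unmutated or identical sequences and the number of distinct protein variants will be lower.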